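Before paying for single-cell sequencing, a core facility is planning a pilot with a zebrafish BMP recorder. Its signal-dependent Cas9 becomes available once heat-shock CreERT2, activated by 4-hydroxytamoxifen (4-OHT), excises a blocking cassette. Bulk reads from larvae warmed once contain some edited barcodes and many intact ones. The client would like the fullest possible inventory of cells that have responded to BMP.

Most people would try three well-separated shocks, since excisions accumulate permanently. However, each shock makes CreERT2 fleetingly and probably converts few cells, leaving most unable to record. High coverage therefore requires many rounds with ligand present.

Heat 8-hour embryos for 35 minutes at 37°C and maintain 10 µM 4-OHT afterward. At 24 hours, start 16 thermocycler rounds (37°C for 25 minutes, 28.5°C for 45), with one embryo per PCR tube. Editing in responsive tissue can approach four fifths, although deletions lengthen. This schedule is lightly tested, so verify editing and survival locally.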